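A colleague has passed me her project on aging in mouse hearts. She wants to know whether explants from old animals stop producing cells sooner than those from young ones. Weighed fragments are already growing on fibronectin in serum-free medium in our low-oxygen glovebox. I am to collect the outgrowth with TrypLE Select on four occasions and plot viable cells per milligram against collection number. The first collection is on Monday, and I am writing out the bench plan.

I should reapply fibronectin after every collection that the explants are kept beyond, in both age groups. TrypLE may strip the original layer, and serum-free medium may not replace it. With refeeding alone, a falling curve could reflect lost grip, which I might misread as exhausted tissue.

After a calcium- and magnesium-free saline rinse, I will lift the outgrowth in 1× TrypLE Select at 37°C for no more than about eight minutes. I will dilute, collect and gently rinse, then cover surface and fragments with 10 µg/mL fibronectin in saline for 30 minutes at 37°C. Complete medium then replaces the solution, and I wait for near confluence.

Before calling any explant spent, I will look for clumps surrounded by bare plastic and film doubtful dishes to see whether cells emerge and retreat.

The basis for this is slim and comes from human tissue. I will therefore split spare tissue from several mice by mass between refeeding, recoating and medium with 10 µg/mL fibronectin, then compare yields per milligram and second-to-first harvest ratios.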